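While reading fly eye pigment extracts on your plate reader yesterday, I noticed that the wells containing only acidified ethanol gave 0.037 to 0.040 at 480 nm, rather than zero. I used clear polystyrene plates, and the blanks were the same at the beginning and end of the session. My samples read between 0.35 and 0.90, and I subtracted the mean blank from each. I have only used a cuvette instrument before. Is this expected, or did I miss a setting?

Yes, that's expected, and you didn't miss a setting. A clear polystyrene plate with solvent typically reads about 0.04, mostly because the plastic and liquid surfaces reflect a little light. A cuvette instrument hides this when you zero it on the blank, whereas a plate reader usually reports the raw value and leaves the subtraction to you.

Your blanks were tight and stable, and your samples are in a comfortable range, so use the corrected values as they are. Just keep the volume the same in every well, since it sets the path length in a plate.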